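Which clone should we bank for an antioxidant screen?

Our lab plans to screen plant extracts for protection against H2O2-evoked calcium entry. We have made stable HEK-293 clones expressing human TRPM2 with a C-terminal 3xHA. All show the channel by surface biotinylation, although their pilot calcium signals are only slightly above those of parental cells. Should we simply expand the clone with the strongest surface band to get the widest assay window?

Human TRPM2 carrying a C-terminal 3xHA reaches the surface but barely responds to H2O2 and gives much smaller ADP-ribose currents. Even your brightest clone will therefore leave little signal for an extract to suppress.

Remake the line with one HA copy followed directly by a stop codon, which recovers most activity. Sequence the plasmid, then compare its peroxide response and currents with untagged and mock controls in a transient transfection, because complete recovery is not established. Derive new clones, and bank the one with the most reproducible, strong response over parental cells.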